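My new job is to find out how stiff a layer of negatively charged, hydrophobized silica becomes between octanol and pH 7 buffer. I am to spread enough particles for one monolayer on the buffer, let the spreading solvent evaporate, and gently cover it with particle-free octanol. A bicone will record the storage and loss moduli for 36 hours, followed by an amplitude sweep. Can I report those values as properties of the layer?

I should run this as planned and treat the moduli as those of the spread layer.

What gave me a moment's pause was the combination of materials. When this silica is dispersed throughout octanol above buffer, it settles, the interface clouds after about a day, and the modulus is still going up after two. A centimetre of dispersion can deliver a hundred or more monolayers' worth of solid, which makes late readings ambiguous.

My oil has no such supply. All the silica in the cell starts at the interface, and there is only enough for one layer. Nothing can accumulate from above however long I wait, so standing tests on an oil dispersion would tell me nothing about this sample. If the layer stiffens overnight, I can describe that as ageing of the material I spread.

I'll saturate the two liquids with each other, record a clean-interface baseline, and then prepare the layer. After 36 hours at a small strain in the linear range, I'll do the amplitude sweep and report the layer's stiffness and yield strain.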